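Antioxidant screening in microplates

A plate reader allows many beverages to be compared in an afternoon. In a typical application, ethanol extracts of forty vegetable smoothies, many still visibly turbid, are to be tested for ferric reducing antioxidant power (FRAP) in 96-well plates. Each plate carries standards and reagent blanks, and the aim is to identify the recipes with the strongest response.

Develop the colour before removing the particles. Dispense well-mixed, turbid extracts, complete the reaction, pass the mixtures through a 0.22 μm nylon filter plate and promptly read equal volumes of filtrate. Standards and blanks need identical timing and filtration.

Filtering or centrifuging extracts beforehand prevents scattering, but it can also remove reactive material that extraction left on the solids. Losses vary and may approach a third, enough to alter rankings. Evidence is limited to juice assayed in tubes, so first compare both orders on representative smoothies and check that the plate does not retain dye.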